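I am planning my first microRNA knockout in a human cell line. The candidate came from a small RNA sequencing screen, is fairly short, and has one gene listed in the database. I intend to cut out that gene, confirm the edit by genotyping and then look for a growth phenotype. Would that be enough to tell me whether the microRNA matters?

Only if the RNA actually disappears. One database entry does not guarantee one source, because older assemblies lack most ribosomal DNA, which some short microRNAs also match. Before editing, search a telomere-to-telomere assembly with the mature sequence. Regard extra hits as possibilities, since even a transcribed match may yield no mature RNA. Afterwards, quantify the mature RNA in sequence-confirmed clones, parental cells and a synthetic pool lacking it. Reports on ribosomal origins are inconsistent, so rely on that check in your own line before interpreting growth.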